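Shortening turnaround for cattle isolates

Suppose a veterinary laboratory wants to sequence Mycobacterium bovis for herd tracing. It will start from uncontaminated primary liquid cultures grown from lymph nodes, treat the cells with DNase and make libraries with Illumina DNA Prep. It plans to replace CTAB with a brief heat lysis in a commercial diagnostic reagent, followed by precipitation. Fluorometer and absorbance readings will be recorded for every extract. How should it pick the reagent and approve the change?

Check the reagent first, because success with one doesn't vouch for another. With M. tuberculosis cultures, GenoLyse and FluoroLyse both work after precipitation and bead clean-up, and GenoLyse maps about as well as CTAB. Xpert sample buffer with heat gives extracts that fail library preparation, even at high yield. The cause is unknown, and neither precipitation nor CTAB purification cures it. Exclude that buffer.

If no kit is in routine use, prefer InstaGene resin with mechanical homogenisation and bead clean-up. It sequences well, extracts in under 90 minutes and is better overall on time and cost. If GenoLyse is already used for line probe assays, proceed as follows, omitting nothing, since the essential steps haven't been identified.

1. Collect heat-inactivated, washed, DNase-treated cells from 5 mL of culture.
2. Lyse as the kit directs, but allow 10 minutes at 95°C. Do not separate lysate from pellet until precipitation.
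3. Spin for 10 minutes at 21,000 × g. To 190 µL of supernatant, add 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol.
4. Chill for an hour at −20°C, then spin at 4°C for 10 minutes. Rinse with 70% ethanol, dry, and take up in 20 µL of water.
5. Clean with 20 µL of AMPure XP beads. Use 10 PCR cycles in Illumina DNA Prep.

Do not approve either method on fluorometer or absorbance readings. The evidence is sparse and concerns M. tuberculosis, so test it on cattle isolates. Share a few cultures, including a low-yield one, between the candidate and CTAB, and run the 615 bp pncA PCR before making libraries.

If there is no band, troubleshoot or change method. If there is a band, sequence, because extracts that amplify can still map poorly. Approve the change only when mapping and depth per read are as good as with CTAB.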